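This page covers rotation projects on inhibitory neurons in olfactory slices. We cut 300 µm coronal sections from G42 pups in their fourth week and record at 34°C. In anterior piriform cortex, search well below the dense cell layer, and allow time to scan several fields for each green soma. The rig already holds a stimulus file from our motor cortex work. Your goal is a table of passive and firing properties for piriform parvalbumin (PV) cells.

Most newcomers load the motor cortex file and allow wider ranges. However, thin labeling can signal a different cell type. Piriform G42 cells are adapting neurons of around 450 MΩ, with 1.0 ms spikes and a limit near 70 Hz.

1. Compare green cell counts and depths with PV-Cre sections, because a mismatch is your earliest warning about identity.
2. Use 5–10 pA passive steps and 10 pA steps near rheobase. Current equals desired voltage divided by resistance, and 10 pA already gives about 4.5 mV.
3. Include green neocortical cells from each slice, since normal fast spiking there supports your technique. Sample these above the 20 kHz that suffices for broad spikes.
4. Record piriform PV-Cre cells, z-score all intrinsic properties and cluster by Ward's method. A separate G42 cluster must be reported separately, because it does not represent the class.
5. Stain for PV, which remains unconfirmed in piriform G42 cells, and build your PV table from PV-Cre.

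These expectations have only modest support, all from young animals, so remeasure them if you use adults.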